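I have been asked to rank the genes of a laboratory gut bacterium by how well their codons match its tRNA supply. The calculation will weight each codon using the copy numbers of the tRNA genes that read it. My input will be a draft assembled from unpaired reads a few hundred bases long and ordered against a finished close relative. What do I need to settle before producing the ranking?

My weights depend on copy numbers, so those come first. E. coli K-12 drafts from unpaired 400-base reads, Newbler and SynMap show only about half their tRNA genes, and 50-fold coverage does not cure it. The losses concentrate in tandem clusters and rRNA operons at contig breaks. If mine behaves similarly, some anticodons will suffer more than others, and doubling every count won't help.

My leading explanation is that the reads fail to span the repeats, though the genes could then either miss the contigs entirely or survive, collapsed, on short contigs that ordering throws out. I'll run a single predictor with fixed settings on the relative, every contig and the ordered sequence, then align and tabulate by locus and anticodon. I'll search the raw reads for anything missing. Even a recovered gene could stand for several copies.

If the gaps fall at repeats, I'll make a provisional ranking from the relative's copy numbers, labelled as borrowed. Should we need this strain's exact numbers, I'll try repeat-spanning reads on one sample before ordering more.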